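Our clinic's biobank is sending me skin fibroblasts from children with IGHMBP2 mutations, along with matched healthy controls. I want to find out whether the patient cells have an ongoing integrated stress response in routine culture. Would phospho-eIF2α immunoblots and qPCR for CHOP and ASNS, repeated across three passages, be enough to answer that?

Negative results would not exclude a mild response. In K562 cells completely lacking IGHMBP2, those markers miss a modest rise in ATF4 translation readouts. Whether patient fibroblasts behave similarly is unsettled, so test yours.

Add a flow reporter pairing mApple, controlled by ATF4's upstream open reading frames, with constitutive EGFP. Confirm inducibility, then compare ratios and individual colors. Test patients and controls alike with and without the pathway inhibitor ISRIB, and re-express normal IGHMBP2. Describe an elevated ratio as compatible with mild activation only if both significantly shrink the difference and EGFP loss alone cannot explain it.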